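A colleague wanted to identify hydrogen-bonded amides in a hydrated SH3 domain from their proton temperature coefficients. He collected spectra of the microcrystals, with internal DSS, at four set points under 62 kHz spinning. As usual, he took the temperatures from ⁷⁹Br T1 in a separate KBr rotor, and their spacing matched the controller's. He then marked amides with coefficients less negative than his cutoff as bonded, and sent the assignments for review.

The assignments should wait until the temperature axis has independent support. In this near-ambient regime, KBr relaxation can report an interval half again as wide as the real one. Every coefficient would then shrink by roughly a third, and some free amides could pass as bonded. Matching the controller is no safeguard, since the gap between gas and sample need not stay fixed. The two KBr thermometers, T1 and shift, can themselves be about 10 K apart.

The most valuable evidence is probably already in his proton spectra. I recommend this revision, with shifts in ppm and temperatures in kelvin.

1. Read the water shift against DSS at all four set points and calculate T ≈ 96.9(7.83 − δ). Make sure that the peak is not an additive's hydroxyl signal.
2. If water is ambiguous, substitute sealed neat methanol. The distance Δ between its two peaks yields T = 409.0 − 36.54Δ − 21.85Δ² over roughly 180–330 K. Any standard must see the protein's spinning rate and gas flows.
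3. Obtain both KBr readings. Invert T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶, with T1 in seconds, flagging results above 296 K as extrapolated. For the shift, remove field drift and apply T = T_ref − (δ − δ_ref)/0.025 from a slow-spinning point of known temperature.
4. Judge offsets and intervals as separate questions. Take the proton scale when another thermometer matches its interval to about 1–2 K, and do not blend in an outlier.
5. Refit and reclassify the amides, stating the scale and the discrepancies. Should all methods conflict, classify on each and mark the residues that switch as unresolved.

Not every laboratory finds this disagreement, and its cause is unsettled, so his axis may survive the check. He should also remember that only the internal water reading captures radiofrequency heating of the protein sample.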